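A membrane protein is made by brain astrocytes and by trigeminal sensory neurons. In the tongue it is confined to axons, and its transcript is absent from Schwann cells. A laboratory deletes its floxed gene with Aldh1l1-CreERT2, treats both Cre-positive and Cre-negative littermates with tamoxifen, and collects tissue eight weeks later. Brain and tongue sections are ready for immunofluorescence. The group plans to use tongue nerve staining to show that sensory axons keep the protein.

Proceed with the planned comparison, and expect tongue nerve staining to be about equal in the two genotypes.

Question 1. When does this driver lower staining in tongue nerves, and does that apply here?

Answer. A decrease is expected when Schwann cells make the floxed protein. Aldh1l1 is found in S100-positive Schwann cells of the tongue, so the line's reputation as an astrocyte driver does not protect those nerves. Here, though, the tongue's supply of the protein is entirely axonal. Deleting a gene in Schwann cells that do not transcribe it removes none of that supply.

Question 2. What does a simple calculation predict?

Answer. The fraction of signal left is roughly 1 − f × r × (1 − 2^(−t/h)). In this expression, f is the Schwann cell share of the signal, r is the fraction of those cells losing both alleles, t is the time since deletion, and h is the protein's half-life. Because f is zero, the answer is one whatever the other values are. The group needs neither a correction nor a Schwann cell reporter cross to make this comparison.

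Question 3. How should the measurement be made and reported?

Answer. First, confirm loss of the protein in brain astrocytes, which shows that induction worked. Second, stain tongues from both genotypes together and image them with identical settings. Third, define the measured area with an independent axonal marker such as PGP9.5, so that selection does not depend on the target's brightness. Fourth, subtract background and calculate a single average for each mouse. Finally, report the difference between genotypes with its confidence interval.

Closely matching values support the ordinary conclusion that sensory axons retain the protein. The report should use that wording, since the stain measures axonal protein and does not test the DNA of neighboring glia.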